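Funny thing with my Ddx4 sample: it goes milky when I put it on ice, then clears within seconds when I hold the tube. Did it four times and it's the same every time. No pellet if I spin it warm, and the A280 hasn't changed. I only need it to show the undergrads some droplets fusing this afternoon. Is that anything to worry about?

No, that's just what Ddx4 should do. Its disordered region phase separates on cooling and dissolves again on warming, so the milkiness is your droplets. Clearing within seconds, with no pellet and an unchanged A280, tells you that you aren't losing protein to aggregation.

The only catch for this afternoon is that the droplets may dissolve on a room-temperature slide, especially under the lamp, so try it beforehand. Put 5 to 10 µL in a chamber made from a slide, two strips of double-sided tape and a coverslip, which gives them room to move. Use a 20x or 40x objective with phase contrast or DIC, or brightfield with the condenser diaphragm partly closed, and keep the light low.

If it's clear at room temperature, lower the salt, since that raises the temperature at which Ddx4 clouds. Mix a small portion with salt-free buffer, aiming for about 100 to 150 mM NaCl, or lower if you're already there. Go in small steps, because you're diluting the protein too. Alternatively, chill the slide on a metal block on ice, wipe off the condensation and look straight away, keeping a spare cold slide ready.

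Give the droplets a few minutes to grow and settle, then focus just above the lower glass surface, where they land on each other and fuse. If they spread into puddles, coat the glass with 1 mg/mL BSA for ten minutes and rinse it first. Record a short video during your trial as a backup, and pass the tube around with an ice bucket too, so the students can reverse a phase transition in their own hands.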